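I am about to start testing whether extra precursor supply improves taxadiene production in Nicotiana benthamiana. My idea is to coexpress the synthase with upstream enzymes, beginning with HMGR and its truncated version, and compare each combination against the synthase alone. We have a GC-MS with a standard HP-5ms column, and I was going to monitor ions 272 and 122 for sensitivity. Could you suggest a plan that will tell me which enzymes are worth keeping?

A selected-ion trace is built from everything in the leaf extract that yields that mass at that moment, including whatever your added enzyme causes the plant to make. With HMGR, and far more with the truncated version, that includes an unidentified native metabolite. It arrives roughly 0.1 minute before taxadiene and produces 272, 257, 122 and 107, so your two ions could show a gain that never happened.

1. Give every candidate four groups: empty vector, synthase only, candidate only, and both. The candidate-only leaves are what reveal the mimic.
2. Begin with scans from m/z 30 to 300. Look for its telltale 218, 203, 175 and 147 on the rising side of the peak, comparing against candidate-only extract and a taxadiene reference.
3. If it is present, tune the oven or swap columns until pooled synthase-only and candidate-only extracts separate. Failing that, call the result undetermined rather than subtracting a background.
4. Keep an enzyme only if it enlarges the resolved, synthase-dependent peak with taxadiene's full spectrum.

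I would also test DXS and geranylgeranyl diphosphate synthase, since the native synthase relies mainly on plastid precursors.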